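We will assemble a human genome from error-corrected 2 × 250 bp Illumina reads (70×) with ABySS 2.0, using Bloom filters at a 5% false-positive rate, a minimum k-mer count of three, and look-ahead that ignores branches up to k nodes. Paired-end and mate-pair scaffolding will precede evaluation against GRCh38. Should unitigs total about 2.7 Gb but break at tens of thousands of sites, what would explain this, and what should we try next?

Bloom filter assembly in ABySS 2.0 was built for large genomes sequenced deeply with accurate Illumina reads, with human data as a central use. It relies on true k-mers occurring well above the count threshold, false branches ending quickly, and most sequence being unique at the chosen k. Your material largely meets these conditions.

The 5% false-positive rate might seem a source of breaks, since spurious neighbours will appear often. However, a false branch needs successive false hits to survive look-ahead. Even allowing four possible extensions, its chance of continuing is only about 0.2 per step, which becomes negligible over k steps. Chance connections between real paths are possible, but should be a minor contributor.

The count threshold could also remove real sequence. At k = 128, though, 70× gives roughly 34× k-mer coverage, or 17× per haplotype, comfortably above three. Dropout should be confined mainly to extreme GC content and difficult low-complexity tracts, particularly if the library was PCR-amplified.

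The assumption that a human genome only partly meets is uniqueness. Young Alu and L1 copies, tandem repeats and segmental duplications create real branches that look-ahead cannot remove, as does heterozygosity that survives bubble popping. These are plentiful enough to explain tens of thousands of breaks.

I would therefore read your result as a normal short-read assembly, limited mainly by repeats, with some breaks from heterozygosity and local coverage gaps. The 2.7 Gb total fits collapsed or missing repetitive sequence. Map unitig ends to GRCh38 and compare them with repeat annotations, heterozygous sites and read depth. Then sweep k from about 96 to 160, using a build that supports those values, and continue with paired-end and mate-pair scaffolding, checking NGA50 and misassemblies. Sealer can close some remaining gaps. Substantially better contiguity will need long reads, whereas a larger Bloom filter should change little.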